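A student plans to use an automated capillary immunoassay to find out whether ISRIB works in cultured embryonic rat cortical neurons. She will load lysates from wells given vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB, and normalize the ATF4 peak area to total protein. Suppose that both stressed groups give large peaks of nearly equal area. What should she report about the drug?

**1. Do the matching peaks show that ISRIB is inactive?**

No. In these neurons at these doses, ISRIB brings back some protein synthesis while ATF4 induction barely changes. A more precise ATF4 instrument still misses that activity, and so does restricting the measurement to neuronal nuclei.

**2. What should she measure next?**

She should measure translation alongside ATF4 in sister wells under all three conditions, especially as not every lab sees the same pattern. One option is to treat for five hours, label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, and image neurons after click detection.

**3. Why does ATF4 stay high, and must she settle that first?**

The cause is unknown. Neurons might regulate eIF2B, the drug's target, differently, or the stress might hold ATF4 near its ceiling despite partial inhibition. Her decision rests on neither explanation. If ISRIB lifts translation above the level with thapsigargin alone, even partway to baseline, she should report the drug as active.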